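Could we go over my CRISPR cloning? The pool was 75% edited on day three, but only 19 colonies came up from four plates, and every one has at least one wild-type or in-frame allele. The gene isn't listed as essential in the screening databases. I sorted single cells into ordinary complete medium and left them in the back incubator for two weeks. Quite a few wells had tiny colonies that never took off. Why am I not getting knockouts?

Most likely your knockouts are dying or growing too slowly to be picked. With 75% editing, roughly a quarter of diploid clones should carry two frameshifts, so none in 19 is unlikely to be chance. Database screens can miss genes needed in your particular line or for growth from a single cell, and those tiny colonies may be your nulls.

Harsh cloning conditions could be contributing, since 19 colonies is only about 5% recovery from four 96-well plates. Check that incubator's water, temperature and CO2. Also recheck the day-three trace, because a guide that favours in-frame deletions needs replacing.

The quickest test is to genotype a freshly edited pool on days 3, 7 and 14. If frameshifts disappear, the gene matters even in bulk culture. If they persist, suspect the cloning step. Sort control-guide cells alongside to get your baseline recovery.

Next time, sort on day three into 50% filtered conditioned medium with up to 20% serum, fill the edge wells with PBS, and allow three to four weeks with weekly feeding. If you still have the plates, feed and genotype the tiny colonies now. For a metabolic gene, supply the missing product, such as uridine and pyruvate for respiratory defects.

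If nulls still won't grow, use a degron or knock out in cells carrying an inducible, guide-resistant cDNA.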